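A virologist would naturally assume that an inhibitor does most when present throughout infection. Yet ammonium chloride, which neutralises acidic cell compartments, can leave final virus yield normal on that schedule and slash it when added midway. The cells possibly compensate.

Similarly, lung cells grown for weeks in chromate can contain less chromium than after one day, although the dose is regularly renewed. Nobody knows why. Both cases show that prolonged exposure can understate what fresh exposure does.

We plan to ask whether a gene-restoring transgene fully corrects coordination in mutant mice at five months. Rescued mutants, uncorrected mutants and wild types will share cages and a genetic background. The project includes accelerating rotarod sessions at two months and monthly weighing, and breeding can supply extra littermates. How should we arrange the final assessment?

Match the parts, without assuming a common mechanism:

- The drug or metal corresponds to the rod.
- Long treatment corresponds to the two-month sessions.
- The diminished reading corresponds to a narrowed latency gap, which could make partial rescue look complete.

Sparse evidence suggests that a little practice, given to all groups alike, may hide a deficit even on a different, demanding rod protocol. Set aside naive littermates of all three groups, and test them at five months at 20 to 32 RPM. If only experienced mice remain, pair the familiar protocol with a rapidly reversing rod. Check that uncorrected mutants show their deficit, and label any null from experienced mice with their trial counts and ages.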